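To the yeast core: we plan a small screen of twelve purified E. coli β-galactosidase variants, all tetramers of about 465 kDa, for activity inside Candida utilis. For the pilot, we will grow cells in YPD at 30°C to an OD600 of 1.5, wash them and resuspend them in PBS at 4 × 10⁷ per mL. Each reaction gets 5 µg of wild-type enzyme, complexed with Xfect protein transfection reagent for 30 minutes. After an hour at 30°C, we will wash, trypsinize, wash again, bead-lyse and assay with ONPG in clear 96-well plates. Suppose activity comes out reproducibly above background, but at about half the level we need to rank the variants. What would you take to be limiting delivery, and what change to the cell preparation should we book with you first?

The tempting culprit is the wall, since a 465 kDa tetramer, larger still once complexed, is far above what usually diffuses through it. That would send us toward spheroplasting. But if our trypsin-resistant signal is internal, some enzyme already gets through, and we need only twice as much. Spheroplasts could lyse during trypsinization and washing, losing enzyme and adding scatter to the ranking. So we should look for a gentler gain first.

Could the cells be too old? Walls tighten toward stationary phase, but at an OD600 of 1.5 in YPD we should still have actively growing cultures. Could we be short of enzyme? Five micrograms is far more than ONPG needs for detection, so the fraction delivered looks like the problem. A longer assay might increase the signal, but wouldn't improve that fraction.

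That brings us to the step before entry. Xfect uses a cell-penetrating peptide, and such carriers rely largely on positive charge to bind cells. The yeast surface is negatively charged, mainly through its phosphomannans, yet we are suspending the cells in PBS, which typically contains about 150 mM salt. That screens the attraction and may also encourage the complexes to aggregate. Mammalian cells need the osmotic support, but walled yeast don't, so we can remove the salt at little cost.

Stronger binding could also leave more enzyme stuck outside, where trypsin may not destroy it all, so a higher lysate reading alone wouldn't prove better delivery.

Our working explanation is therefore weak association between complexes and cells in PBS. I'm only moderately confident, since the wall may still set the ceiling. Let's book washing and resuspension of intact cells in a low-salt buffer, say 10 mM MES near pH 6, alongside PBS. We should also assay an unlysed, trypsinized aliquot from each, so that we count only the gain released by lysis.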